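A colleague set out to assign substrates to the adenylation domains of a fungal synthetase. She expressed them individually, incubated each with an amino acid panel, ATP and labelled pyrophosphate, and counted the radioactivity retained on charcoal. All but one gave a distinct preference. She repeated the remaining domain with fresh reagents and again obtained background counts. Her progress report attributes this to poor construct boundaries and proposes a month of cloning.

The positive profiles can stand, but the cloning is premature. Her assay depends on the adenylate reacting back to ATP. If that step is negligible, properly folded protein gives no counts, and fresh reagents will change nothing. This explanation has only sparse support, but an overnight experiment can reveal whether her protein works.

She should repeat the full panel with hydroxylamine as a trap for the forward product. Each 300 µL reaction needs 10 µM protein, 5 mM substrate, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris at pH 8. After 16 hours at 30 °C, she should add one volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, centrifuge, and record absorbance at 540 nm against substrate-matched blanks lacking enzyme.

The leading signal, if well above the amino-acid-free control, warrants an intact-mass test of carrier loading. Restricting substrate and ATP to roughly two equivalents helps keep multiple additions from masking the single adduct. New boundaries become reasonable if trapping also finds nothing.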